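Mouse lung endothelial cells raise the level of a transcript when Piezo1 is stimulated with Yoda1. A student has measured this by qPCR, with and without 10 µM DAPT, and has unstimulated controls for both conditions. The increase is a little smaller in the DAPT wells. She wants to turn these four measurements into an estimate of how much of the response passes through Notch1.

Write the induction as R = f(C, N), where C is the calcium signal and N is Notch1 cleavage, itself downstream of C. Notch's contribution at normal calcium is f(C, N) − f(C, 0).

DAPT blocks cleavage but can also lower calcium to C′. Assuming a complete block, the observed drop is:

f(C, N) − f(C′, 0) = [f(C, N) − f(C, 0)] + [f(C, 0) − f(C′, 0)].

Only the first bracket belongs to Notch. Since C′ can be around 0.7C in endothelium, the second could explain an entire modest drop. That value is tentative and may not hold in mouse cells.

Two requirements follow. First, measure C′/C using fura-2 under identical dosing. Integrate baseline-subtracted 340/380 traces over one window including the sustained response, subtract controls lacking Yoda1, and divide the inhibitor area by the vehicle area.

Second, because f is unknown and possibly nonlinear, eliminate the second bracket experimentally. Inhibit ADAM10 with 5 µM GI254023X, verifying that cleavage falls while C stays unchanged. Reduced induction then supports the pathway. ADAM10 has other substrates, so naming Notch1 requires a knockdown that also preserves C.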